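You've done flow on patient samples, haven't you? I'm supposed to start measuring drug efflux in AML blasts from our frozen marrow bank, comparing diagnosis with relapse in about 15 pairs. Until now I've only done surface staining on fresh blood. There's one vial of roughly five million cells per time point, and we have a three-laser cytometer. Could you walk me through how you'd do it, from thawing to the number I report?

I haven't run samples myself, but I'd measure rhodamine 123 efflux with and without a P-glycoprotein inhibitor, gated on live blasts. Practise on spare marrow, then run each pair together.

1. Thaw quickly at 37°C and dilute dropwise into warm RPMI with 20% FBS and 50 to 100 µg/mL DNase I. Spin at 300 g for 8 minutes, resuspend and rest for an hour at 37°C. Count and record viability, expecting to lose perhaps half the cells.
2. Set aside unstained cells, then load about 1.5 million with 200 ng/mL rhodamine 123 for 30 minutes at 37°C in the dark. Wash twice in cold medium.
3. Keep one aliquot on ice as the loading control. Split the rest into duplicate tubes of warm, dye-free medium with vehicle or 2 µM valspodar, and incubate for 90 minutes at 37°C. Cyclosporin A at about 5 µM is a less selective substitute.
4. Chill, wash, Fc block and stain on ice for CD45, CD34, CD117 and CD33, plus a viability dye. Use violet- and red-excited fluorochromes, since rhodamine spills into PE. Compensate with rhodamine-loaded cells.
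5. Acquire cold and unfixed within an hour, aiming for 10,000 live blasts per tube. Gate singlets, live cells and CD45-dim, low-side-scatter blasts, checking against the clinical phenotype because monocytic blasts can fall outside that gate.
6. Report median rhodamine fluorescence with inhibitor divided by that with vehicle. A ratio of 1 means no detectable efflux, and higher means more. Plot the pairs and compare log ratios with a Wilcoxon signed-rank test.

Report CD34-positive blasts separately too, since they often efflux more, and a change in their proportion can explain an apparent change at relapse. If the histogram is bimodal, add the percentage of dye-low cells.

Include an efflux-positive line such as KG-1a in every run. Decide your exclusion criteria beforehand, for example viability below 50%, because damaged cells pump poorly. If recovery is low, drop the duplicates first.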